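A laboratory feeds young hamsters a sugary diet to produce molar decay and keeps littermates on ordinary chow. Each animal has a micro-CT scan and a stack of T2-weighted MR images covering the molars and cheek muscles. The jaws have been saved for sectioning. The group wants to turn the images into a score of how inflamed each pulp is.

Start from what a voxel records. T2 signal reflects mobile water, whatever put it there, so observed brightness combines normal anatomy with disease. In young rats, sound pulp horns are routinely bright and look similar under moderate caries. Horn brightness therefore cannot establish or exclude early pulpitis.

Advancing inflammation brightens neighboring pulp without detectably raising the peak. It follows that the score must capture extent. At exposure, severe inflammation turns dark, possibly through loss of free water, so darkness needs its own category.

These facts give the procedure. Stage lesions by micro-CT, map brightness in sound littermates, and read adjacent slices. Score horn-only brightness as indistinguishable from normal, wider coronal brightness as suspected spread, and darkness around an exposure as suspected severe inflammation.

To quantify darkening, divide the local pulp maximum by the deep masseter maximum in that slice. Maxima resist contamination by dark dentin, and division cancels scanner gain. Check muscle stability with T2 maps.

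The rat evidence is thin, so verify these patterns in held-out sound hamsters and matched sections.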